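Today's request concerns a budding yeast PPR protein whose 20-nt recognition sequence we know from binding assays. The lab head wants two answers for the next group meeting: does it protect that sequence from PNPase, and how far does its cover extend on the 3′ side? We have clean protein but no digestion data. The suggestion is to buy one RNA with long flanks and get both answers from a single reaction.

These two questions need two RNAs. On a long 3′ flank, PNPase may start degrading and carry straight on through the site, apparently shedding the protein as it goes. I could lose both answers despite perfectly good binding.

Protection comes first. That RNA will contain the whole recognition sequence, followed by no more than one nucleotide, and end in a 3′ hydroxyl. I will prebind the protein, add PNPase and measure the fraction still at full length, taking protein without enzyme as the reference. No smaller fragment is expected, so I need a protein titration, a BSA substitution and a comparable nonbinding RNA to establish specificity. If protection fails, I will check that this exact oligo shifts.

For the boundary, I will try yeast Dis3 with about 9 nt before the site and 12 nt after it. Adding the upstream flank, the site and 3–5 nt predicts a product of 32–34 nt.

Some tight binders do stop PNPase on tailed RNA, and the scant evidence differs between laboratories. One extra PNPase digest of the longer RNA will check how ours behaves.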